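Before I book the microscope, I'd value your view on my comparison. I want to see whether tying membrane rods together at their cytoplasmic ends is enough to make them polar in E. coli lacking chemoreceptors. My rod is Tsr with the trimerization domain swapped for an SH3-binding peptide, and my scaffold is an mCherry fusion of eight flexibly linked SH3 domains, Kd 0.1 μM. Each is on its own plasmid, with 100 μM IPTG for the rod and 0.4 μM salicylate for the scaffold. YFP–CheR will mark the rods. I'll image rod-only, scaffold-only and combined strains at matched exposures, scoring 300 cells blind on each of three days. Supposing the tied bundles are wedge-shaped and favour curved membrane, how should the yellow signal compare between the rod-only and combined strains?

You're expressing both parts from plasmids, so I wonder about aggregates, which also collect at poles. But YFP–CheR follows the membrane-anchored rod, so a lump of scaffold alone would be red, and trouble from overexpressing either protein would show in your single strains. An artefact would have to appear only on co-expression, and with flexible linkers and specific, reversible binding, your intended bundles are the likelier product. Gross membrane distortion should also be visible in the images. So I'd book the microscope. Rod-only cells should show a fairly even yellow outline, while the combined strain should show yellow polar caps or foci, overlapping the mCherry, with dimmer side walls.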